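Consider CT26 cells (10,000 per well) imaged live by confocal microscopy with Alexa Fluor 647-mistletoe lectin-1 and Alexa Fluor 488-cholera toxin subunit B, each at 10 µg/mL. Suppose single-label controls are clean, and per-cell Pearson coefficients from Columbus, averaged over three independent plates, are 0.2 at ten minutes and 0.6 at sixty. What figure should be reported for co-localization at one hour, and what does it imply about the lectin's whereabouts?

Let's start with what Pearson analysis needs. Its use in microscopy grew up around fixed, double-stained specimens, where structures hold still, the channels are separate and the probes report independently. Our single-label controls settle channel separation, but our cells are alive, so vesicles can move between exposures. They would have to shift by roughly their own image width to matter much. With closely spaced exposures, that should affect a minority, and it would lower the correlation rather than create a rise from 0.2 to 0.6.

Next we ask whether the probes are independent, since both bind sugars. If the lectin bound the marker itself, we would get overlap automatically. However, cholera toxin B is an unglycosylated bacterial protein, so it offers no galactoside to grip. Some competition at the cell surface is conceivable, but the B subunit binds GM1 tightly and the lectin has many other glycoconjugates available. The low ten-minute value also argues against the two arriving as a complex.

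Could Columbus be responsible? Pearson's formula is the same in every program, although cell outlines and thresholds can shift the result. We would need those choices to produce a change of 0.4 between time points analysed in the same way. Modest offsets are plausible, but one that large and time-dependent is unlikely.

So we report a mean per-cell Pearson coefficient of 0.6 at one hour, with the spread across the three plates, up from 0.2 at ten minutes. This is substantial but partial co-localization, and it does not mean that 60% of the lectin overlaps. The lectin increasingly occupies the same compartments as cholera toxin B, consistent with shared trafficking through endosomes towards the Golgi. Because that marker visits several compartments, we would need an organelle marker to name one, and the overlap alone does not demonstrate delivery to the cytosol.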